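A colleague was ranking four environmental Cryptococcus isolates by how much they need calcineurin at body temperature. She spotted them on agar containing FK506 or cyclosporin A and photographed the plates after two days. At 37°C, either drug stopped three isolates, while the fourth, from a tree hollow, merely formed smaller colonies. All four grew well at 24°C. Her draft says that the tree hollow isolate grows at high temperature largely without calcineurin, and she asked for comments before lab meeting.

The plates show drug tolerance, but I would expect deleting calcineurin to hurt this isolate more than either drug did. FK506 needs FKBP12, cyclosporin A needs cyclophilin A, and both must enter the cell and stay there. Both can therefore fall short in one isolate. The sensitive isolates confirm that the stocks work, but cannot show how much enzyme remains active in the fourth.

Before making the claim, do the following.

1. Obtain two independent catalytic subunit deletions in every background. Ideally, complement at the native locus, since ectopic copies may rescue only some phenotypes.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Grow them for 48 hours at 24°C and 37°C.
3. Score each untreated mutant against its untreated parent, allowing for any defect at 24°C. A loss of n spots means roughly a 5^n-fold reduction. This is the measure of dependence the draft needs.
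4. Compare the untreated mutant with the treated parent. A sicker mutant suggests incomplete inhibition. If a drug harms the mutant further, suspect another target, especially with FK506.
5. Compare mutants across isolates, because a real difference in dependence may also exist.
6. Shift the warm plates to 24°C for 48 hours. Regrowth indicates arrest, while its absence suggests death.
7. Follow triplicate shaken liquid cultures at both temperatures for up to 96 hours.

Do not skip the last step if the tree hollow mutant still grows somewhat on agar. That advantage may vanish in liquid, so even the deletion plates could understate dependence.

Direct evidence for the gap between drugs and deletion is thin, and its mechanism is untested, so no correction factor can replace these comparisons. For now, report the drug effect as a probable lower bound, provided off-target toxicity is not driving it.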